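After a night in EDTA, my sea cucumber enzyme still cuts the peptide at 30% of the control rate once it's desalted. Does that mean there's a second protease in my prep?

Not necessarily. More likely, the enzyme picked up trace metal once the EDTA was removed, or was never fully stripped. Some metalloproteases hold their metal even overnight, though this varies, so test the desalted sample in this order:

1. Assay with 5 mM EDTA present. If activity falls sharply, metal was probably rebinding or had survived stripping. Use Chelex-treated buffers and plasticware to limit rebinding.
2. Preincubate for an hour with 2 mM 1,10-phenanthroline and keep it in the assay. Inhibition suggests tightly bound metal that EDTA missed. Before stripping with phenanthroline next time, check that adding metal back restores activity, as the loss is occasionally permanent.
3. If activity survives both, try 1 mM PMSF and 10 µM E-64 separately. Inhibition points to a serine or cysteine protease, respectively, which an ion exchange step may separate.

Include solvent controls and a substrate-only blank. Different cleavage products by LC-MS in treated and control samples would be good evidence for a second enzyme.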